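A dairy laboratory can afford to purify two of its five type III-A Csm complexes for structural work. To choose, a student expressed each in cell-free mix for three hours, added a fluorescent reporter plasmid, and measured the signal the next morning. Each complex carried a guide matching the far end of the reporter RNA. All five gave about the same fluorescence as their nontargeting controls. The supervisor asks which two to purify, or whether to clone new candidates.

Question 1. Can these readings justify choosing or discarding any complex?

They cannot, chiefly because the reporter arrived three hours late. Although that schedule helps Cascade, it can remove all sign of repression by functional Csm. The late target is a second possible source of false negatives.

Question 2. What should the student do before anything is purified?

The student should first repeat the screen with 1 nM effector plasmid and 0.5 nM reporter present from the outset, reading for 16 hours at 29°C. It should include several early targets whose flanks cannot pair with the crRNA tag, plus nontargeting and template-strand guides. Each endpoint is scored as (targeting − blank)/(nontargeting − blank), with plain mix as the blank.

Question 3. How should the new scores guide the choice?

The laboratory should favor complexes that repress across three independent experiments, as judged by Welch's t-test, and whose template-strand scores remain around one. The rest are unproven and may still be active. The timing and position advice has little testing behind it, but both can be checked locally once a guide works.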